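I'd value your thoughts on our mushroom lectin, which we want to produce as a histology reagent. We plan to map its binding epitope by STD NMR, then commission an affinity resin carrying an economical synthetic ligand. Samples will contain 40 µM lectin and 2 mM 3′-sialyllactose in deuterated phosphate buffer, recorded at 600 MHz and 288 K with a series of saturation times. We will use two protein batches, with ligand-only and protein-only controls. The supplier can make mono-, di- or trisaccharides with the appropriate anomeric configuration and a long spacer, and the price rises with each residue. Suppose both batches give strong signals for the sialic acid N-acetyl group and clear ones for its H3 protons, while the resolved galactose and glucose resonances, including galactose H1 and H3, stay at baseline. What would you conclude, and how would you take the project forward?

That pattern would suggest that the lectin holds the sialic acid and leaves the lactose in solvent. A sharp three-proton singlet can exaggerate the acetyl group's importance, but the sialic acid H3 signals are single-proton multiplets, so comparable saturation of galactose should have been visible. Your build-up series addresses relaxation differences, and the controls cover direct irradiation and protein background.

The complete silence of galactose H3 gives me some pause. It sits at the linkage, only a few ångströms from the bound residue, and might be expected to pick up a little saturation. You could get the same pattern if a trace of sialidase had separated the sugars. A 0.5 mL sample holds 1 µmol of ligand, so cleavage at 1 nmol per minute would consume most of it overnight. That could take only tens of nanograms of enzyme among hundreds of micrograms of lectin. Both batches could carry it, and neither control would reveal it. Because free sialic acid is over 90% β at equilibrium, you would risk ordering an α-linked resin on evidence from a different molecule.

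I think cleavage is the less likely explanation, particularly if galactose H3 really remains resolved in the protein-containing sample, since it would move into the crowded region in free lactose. You can settle that by checking your last off-resonance spectra for free β-sialic acid near 2.2 ppm.

Even with intact ligand, however, have you tested the molecule you intend to buy? Every binding measurement would have used the trisaccharide. Galactose could contribute through hydroxyl groups, or beside protons too overlapped to read, without lighting up H1 or H3. Losing only 1.4 kcal/mol weakens binding about tenfold, and with the starting affinity unknown, you cannot assume that a resin would make up the difference. Whether galactose is needed remains undetermined.

I would hold the order while you compare the α-methyl glycoside of Neu5Ac with 3′-sialyllactose, first separately at 2 mM under your present conditions and then in competition. If the glycoside binds and displaces the parent at comparable concentrations, commission the monosaccharide on the long spacer. If it binds poorly or undetectably, pay for a ligand that retains the 2,3-linked galactose. A few more tubes cost much less than a resin that fails to capture your lectin.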